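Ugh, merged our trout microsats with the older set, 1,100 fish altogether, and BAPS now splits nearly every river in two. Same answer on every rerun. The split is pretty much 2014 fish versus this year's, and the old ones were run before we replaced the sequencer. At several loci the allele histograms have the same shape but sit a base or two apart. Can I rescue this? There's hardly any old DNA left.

Yes, very probably, and with little or no old DNA. Matching histograms displaced by a base or two point to a sizing difference between sequencers, so BAPS is treating the same allele as two different ones.

Calibrate each locus separately, since shifts depend on dye, sequence and length. Overlay the unrounded sizes from both sets, match the common alleles and gaps, and build a lookup table onto one set of allele names. Check both ends of the range, as the offset may not be constant, and keep the original calls.

To confirm it, rerun about 8 to 16 old fish covering the allele range on the new machine. Test diluted DNA in multiplex first to stretch it. Archived scales, fin clips, stored PCR products or a control run on both instruments could spare the extracts altogether. With none of these, estimate offsets from a few rivers and check that they work in the others, which guards against erasing real change since 2014.

After recoding, rerun BAPS and calculate FST between years within rivers, locus by locus. The year split should largely disappear. Drop any locus that remains an outlier across rivers or cannot be aligned unambiguously. If that costs too many, analyse the periods separately and compare their structure. Put a few reference fish on every future plate to make the next merge easier.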